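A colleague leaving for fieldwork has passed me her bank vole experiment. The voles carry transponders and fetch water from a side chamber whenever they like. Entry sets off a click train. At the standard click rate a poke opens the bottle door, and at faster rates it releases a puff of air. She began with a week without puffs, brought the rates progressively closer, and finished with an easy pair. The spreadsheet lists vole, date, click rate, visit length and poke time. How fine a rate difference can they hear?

I could treat each row as a decision, but that assumes every vole came for water. One that merely looks in leaves no poke, which reads as a hit for fast clicks and a false alarm for standard ones. Both rates creep towards one, and the threshold comes out too large. I can't predict by how much, so I'll work through it in this order.

First, I'll plot visit lengths from the puff-free week, separately for visits with and without pokes. I'm looking for a thin spike of momentary visits beside a broad hump of drinking. If the spike is missing, I have no grounds for excluding anything.

Second, I'll write down a cutoff that covers the spike and has very few pokes beneath it. It must come from this chamber, and be settled before any scores can tempt me.

Third, I'll remove all visits below it, blind to click rate and response. A vole that lingers without poking still counts.

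Fourth, for every vole and rate difference, I'll compute (pokeless visits + 0.5)/(visits + 1), giving H for fast trains and F for standard trains on matching dates.

Fifth, using the normal quantile function z, I'll find where d′ = z(H) − z(F) passes through 1. I'll follow the criterion, −[z(H) + z(F)]/2, too, because harder pairs may make the voles more cautious.

Sixth, I'll tabulate thresholds from all visits, from my cutoff and from cutoffs on either side. The filtered figure isn't the truth, since a vole may bolt precisely because it heard fast clicks. A larger excluded share of punished visits would suggest this. F should fall most, and if H collapses I won't trust the exclusion.

Finally, I'll see whether pokes come later on punished visits, which would suggest discrimination that my scoring misses, and whether performance recovered on her closing easy pair.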